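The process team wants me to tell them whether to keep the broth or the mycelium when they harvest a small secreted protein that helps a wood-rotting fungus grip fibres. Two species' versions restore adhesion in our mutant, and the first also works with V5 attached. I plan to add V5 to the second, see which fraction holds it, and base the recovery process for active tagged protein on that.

I could end up recovering plenty of useless protein. A tag that spares one ortholog can inactivate another at the same position, and the inactive fusion can still land in the right fraction. That is known from one pair of secreted fungal proteins, so I must count mine as untested. I'll measure adhesion in about three independent tagged lines beside the matched untagged complement, empty-vector mutant and wild type. The team gets its harvest recommendation from a fusion that restores adhesion as well as the untagged protein does.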